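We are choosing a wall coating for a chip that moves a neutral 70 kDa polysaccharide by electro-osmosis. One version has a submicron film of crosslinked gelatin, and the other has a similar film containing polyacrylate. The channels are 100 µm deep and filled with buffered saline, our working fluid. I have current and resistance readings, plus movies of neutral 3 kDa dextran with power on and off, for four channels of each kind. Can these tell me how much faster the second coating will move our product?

Yes, the ordinary comparison will do. A small tracer becomes misleading when molecules must travel through a polymer network. There, even at 2% solids, a large dextran can have about half the mobility of a small one in gelatin, yet outrun it when polyacrylate is present. Pore structure is the suspected cause, although the evidence is slim and differs among laboratories.

Your gelatin is confined to the walls. Transport takes place in open saline, across a depth thousands of times the diameter of either molecule. There is no mesh along that path to sort them by size, so both should ride with the liquid. Proceed as follows.

1. Work out the field in each channel as E = IR/L, where I is current, R is that channel's resistance and L is its length. Equal currents need not give equal fields.
2. Extract the front velocity from each powered movie, defining the front the same way throughout, for example at half of the plateau brightness.
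3. Extract the velocity over an equal unpowered interval. This estimates the advance due to diffusion and any background flow. Confirm that the reservoir levels were balanced.
4. Calculate μ = (v_on − v_off)/E for every channel.
5. Average the four values for each coating, and divide the polyacrylate mean by the plain gelatin mean. Derive the uncertainty from variation between channels.
6. Use that ratio as the expected speed-up for your polysaccharide at equal field strength. The product is uncharged, so it needs no electrophoretic correction, and your measurements are already in the right fluid.

You do not need a series of dextran sizes to choose the coating. When you first run the product, its transit time provides a convenient check, since it should be close to L/(μE).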